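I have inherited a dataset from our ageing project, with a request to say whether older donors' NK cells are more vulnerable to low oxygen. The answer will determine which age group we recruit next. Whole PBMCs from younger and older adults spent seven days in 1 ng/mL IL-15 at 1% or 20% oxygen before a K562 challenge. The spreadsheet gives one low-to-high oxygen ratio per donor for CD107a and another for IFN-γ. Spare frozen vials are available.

The control in these cultures changes over the week. NK cells at 20% oxygen divide and make less cytokine with successive divisions, while those at 1% hardly divide. That is the likely reason why IFN-γ, suppressed by hypoxia on day 3, is higher in hypoxia by day 7. The early CD107a deficit fades too, though division explains that less convincingly.

So I cannot read these ratios as vulnerability. If the younger donors' cells proliferate faster, their controls could fall further and their ratios rise. The older group would look more sensitive even with identical hypoxic responses.

I will start by recovering the stimulated and unstimulated percentages and plotting each oxygen arm by age. A difference confined to the 20% arm would make me doubt the oxygen interpretation.

Next I will thaw a few donors from each group, add a division-tracking dye, and harvest on days 3 and 7. I need this pilot because the expected pattern has a small evidence base, and pressurized hypoxic culture may contribute to it. I will keep whole PBMCs, since enriched NK cells give K562 ratios near 1 on both days.

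Each challenge will last five hours at the culture's assigned oxygen level. My per-donor measure will be:

Ratio = (stimulated − unstimulated percentage at 1%) / (stimulated − unstimulated percentage at 20%).

Where IFN-γ is higher in hypoxia, I will recalculate it using cells with the same number of divisions. If the oxygen gap and the age difference shrink, proliferation becomes the likelier explanation.

Provided the pilot confirms early suppression, I will run the remaining donors on day 3 and compare ages there. For cytotoxicity, I will measure target death on day 7, when killing should still be impaired despite ordinary CD107a values. Granzyme B can support that if cells are scarce. My recruitment recommendation will wait for those measurements.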